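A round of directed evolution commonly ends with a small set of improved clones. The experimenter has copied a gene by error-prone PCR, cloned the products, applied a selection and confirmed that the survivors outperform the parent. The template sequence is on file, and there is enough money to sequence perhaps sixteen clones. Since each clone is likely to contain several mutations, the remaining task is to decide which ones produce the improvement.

Spend about four of the sixteen sequences on unselected clones from the same library, and the other twelve on winners. To make this possible, always reserve some library before selection. Plate it with selection for the plasmid only, and pick colonies without regard to performance.

These clones are needed because the template does not reveal the library's starting composition. Sanger sequencing can overlook variants below roughly 15–20%, and a bottleneck in amplification or cloning can make such a variant, or an early PCR error, dominant. Its descendants gain different additional mutations. A neutral change can thus appear in every winner and seem to have arisen repeatedly. Reading the bulk template again will not expose this. How often it happens is not well established, so check each library.

Begin the analysis by recording all changes and counting identical winners once. Include silent changes, since one that always travels with a substitution points to a common ancestor. Classify mutations present in both groups as probable background. A neutral mutation at starting frequency f occurs in all k winners with probability f^k, where f must come from the unselected clones. If none are available, suspect background and report a universally shared mutation's effect as unknown, even if homologs carry that residue.

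Absence from a small sample does not prove rarity. The chance of detecting a variant in n clones is 1 − (1 − f)^n, which for four clones is 94% at f = 0.5 but only 59% at f = 0.2. Sequence more before claiming enrichment.

Among the remaining mutations, favor different substitutions that cluster or have similar chemical effects. Introduce each candidate, and any shared substitution, singly into a clonally purified, verified parent, and compare them with that parent in fresh cells. Retest unsuccessful candidates alongside the shared change, which may influence their effect.

The unselected sample adds little when the starting library has already been deeply sequenced. Recurrence also deserves more trust across independent libraries made from separate template clones.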